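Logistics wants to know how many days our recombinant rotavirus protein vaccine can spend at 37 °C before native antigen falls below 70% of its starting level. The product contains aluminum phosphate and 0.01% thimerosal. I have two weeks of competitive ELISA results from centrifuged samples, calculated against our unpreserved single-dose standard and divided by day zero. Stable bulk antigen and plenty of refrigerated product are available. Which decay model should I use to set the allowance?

Settle the calibration first, because your percentages could yield too generous an allowance under any model. Thimerosal remains in the liquid you plate and can lower the curve's maximum and change its slope, probably through the coating antigen or antibody. An unpreserved standard credits that signal loss to antigen. Your day-zero division cancels a constant factor, but a change in shape need not act as one.

1. Confirm reagent levels with a checkerboard, then overlay unstressed product and standard using 1.5- to 2.2-fold steps. Include placebo dilutions without antigen. If the curves coincide, your calibration can stand. Otherwise, repeat the time course, as there is no established correction factor.
2. At every pull, include unstressed material of exactly the product's composition, thimerosal included. Refrigerated product may itself decline, so consider making this reference freshly from bulk, with a fixed interval between preservative addition and assay. Read the refrigerated vials against it as well.
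3. Carry an unpreserved arm with its own reference, since matching hides any immediate injury from thimerosal.
4. Treat all tubes alike. Give them an hour's 1:1 block in casein with 0.05% Tween-20, serial dilution, and overnight rotation with antibody at 4 °C. Plate the supernatants after three minutes at 1,600 × g.
5. Fit a four-parameter logistic to each reference and reuse its plateaus and slope solely within its formulation. The midpoints give percent remaining as 100 × reference EC50/sample EC50.
6. Accept runs with consistent shapes, known dilutions recovering at 80–120%, and relative standard deviations of 20% or less.
7. Now model the decay. If ln(fraction remaining) falls linearly with slope −k, the 70% limit arrives at −ln(0.70)/k. Set the allowance earlier, where the lower confidence bound crosses 70%.

Matched references have support only from short heat challenges, and preparing them freshly is untested. Verify the step 6 criteria on your aged product before giving logistics a number.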